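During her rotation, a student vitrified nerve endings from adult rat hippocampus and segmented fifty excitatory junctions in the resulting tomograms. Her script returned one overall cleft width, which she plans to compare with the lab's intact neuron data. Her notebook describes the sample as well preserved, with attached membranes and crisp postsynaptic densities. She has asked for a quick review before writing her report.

Attachment and crisp densities do not guarantee the original separation. When the postsynaptic side is merely an open sheet, the gap can be roughly 40 nm instead of 31 nm, about 30% larger. When it is fully enclosed, expect a nearly native 32 nm. She should track that membrane through the slices and rerun her script separately on open, enclosed and ambiguous junctions, with the enclosed set as her internal control. This pattern is not widely confirmed, so she should verify it within each preparation and check the enclosed set against intact neurons.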